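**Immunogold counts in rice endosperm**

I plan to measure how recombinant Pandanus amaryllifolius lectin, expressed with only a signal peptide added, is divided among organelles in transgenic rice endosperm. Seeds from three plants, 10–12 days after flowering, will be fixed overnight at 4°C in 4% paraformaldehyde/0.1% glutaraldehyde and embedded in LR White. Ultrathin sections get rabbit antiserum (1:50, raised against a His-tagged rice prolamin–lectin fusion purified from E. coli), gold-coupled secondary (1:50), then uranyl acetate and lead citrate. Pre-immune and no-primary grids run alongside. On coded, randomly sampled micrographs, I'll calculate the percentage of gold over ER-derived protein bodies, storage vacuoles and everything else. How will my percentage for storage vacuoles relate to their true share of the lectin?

If I imagine getting the wrong percentage despite clean control grids, I have to look for something present only in the immune serum. The no-primary grid tests the conjugate, and the pre-immune grid tests the rabbit's existing antibodies and general IgG sticking to storage protein. If both are clean, those backgrounds are too small to matter. Neither tests what immunisation added.

That takes me back to the immunogen, which contained rice prolamin. The rabbit will very likely have made antibodies against both parts of the fusion. The lectin in the seed carries no prolamin, but native prolamin is the main constituent of ER-derived protein bodies and is already accumulating at 10–12 days. Those bodies should therefore attract gold whether or not they contain lectin. Storage vacuoles, holding mainly glutelin and globulin, should gain much less.

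Could that be a small effect? I doubt it, because prolamin is densely packed, probably far exceeds the lectin, and is being probed with unpurified serum at 1:50. As an illustration, if 100 lectin-specific particles included 60 over vacuoles, another 100 on prolamin would turn a true 60% into 30%. The result would look convincingly like ER retention. Some lectin could really be trapped there, but these counts couldn't distinguish it.

So I expect the storage vacuole percentage to underestimate their true share, probably substantially, because prolamin labelling inflates the protein body count and the denominator. Before counting, I'd label non-transgenic endosperm of the same cultivar and age, expecting gold over its protein bodies. I'd then affinity-purify the serum against lectin lacking the prolamin partner, or raise an antibody against lectin alone, and quantify only once the non-transgenic sections are close to background.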